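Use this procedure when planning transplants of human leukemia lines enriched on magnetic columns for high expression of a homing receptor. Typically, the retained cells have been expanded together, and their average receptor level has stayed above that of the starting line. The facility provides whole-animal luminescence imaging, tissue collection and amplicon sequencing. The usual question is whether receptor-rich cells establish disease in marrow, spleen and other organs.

1. Establish a heritable label before transplanting. Columns carry over parental-like cells, which can persist beneath a high average signal and later produce almost all the disease. Imaging cannot distinguish them, and receptor expression can change.
2. If there is no natural genetic marker, isolate receptor-rich and parental-like clones, verify their phenotypes, and give each a unique single-copy barcode before pooling. This links ancestry to the trait, although conclusions will apply to the rebuilt mixture.
3. Sequence an aliquot of the injected suspension, since proportions shift during expansion. Divide reads from receptor-rich clones by all valid barcode reads to estimate their share.
4. Calculate that share separately for every affected organ and compare it with the input. This is the decisive step, because the animal imposes its own selection. Host cells have no barcodes and do not enter the calculation.
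5. Assign disease at each site only to the clones detected there, because injection does not guarantee contribution.
6. Retest depleted clones and transplant them alone before calling them unable to engraft. Losing in one mixture and host shows only a disadvantage under those conditions.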